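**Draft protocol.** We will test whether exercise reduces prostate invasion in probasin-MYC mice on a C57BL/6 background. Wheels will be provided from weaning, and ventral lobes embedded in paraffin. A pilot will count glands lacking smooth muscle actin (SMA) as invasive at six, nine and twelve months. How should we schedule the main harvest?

**Comments.** The date will rest on an intermediate event, and such events overcount completion whenever later steps lag or fail. In hot conditions, many mosquitoes with malaria cysts in the gut never become infectious. Likewise, sheath loss could prompt a harvest before there is invasion to reduce.

On the FVB background, pre-invasive cribriform lesions often lose nearly all SMA yet keep basal cells. Suspect this in your strain, and check:

1. Add keratin 5 or p63 staining to the pilot.
2. Inspect cribriform borders for microinvasion, which in FVB mice is less atypical than intraepithelial neoplasia.
3. Require infiltration and complete basal loss, on two levels, for unequivocal carcinoma.
4. Set the harvest age from those counts, extending the pilot if necessary.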